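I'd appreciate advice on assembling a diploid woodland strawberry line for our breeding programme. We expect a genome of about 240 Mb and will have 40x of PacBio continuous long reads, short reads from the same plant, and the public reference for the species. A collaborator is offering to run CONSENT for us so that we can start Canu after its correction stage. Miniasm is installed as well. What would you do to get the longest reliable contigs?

Give Canu your raw long reads and leave its correction switched on. That matters more than any tuning. Where the proposed shortcut's effect is known in larger genomes, namely real Arabidopsis and simulated C. elegans data, it makes NGA50 more than ten times smaller, and Arabidopsis also comes out about a third short. Your data are similar enough that I would budget for the full run.

1. Run `canu -p berry -d berry genomeSize=240m -pacbio raw.fastq.gz`, using `-pacbio-raw` if your version is older.

2. Accept your collaborator's file for a miniasm run. Overlap the corrected reads against themselves with minimap2 and assemble them. However good the result looks, it is no reason to move that file into Canu, which tolerates it far less well.

3. Make a second miniasm assembly from the raw reads, using `minimap2 -x ava-pb` for overlaps. Convert the graph to FASTA, map the reads back with `minimap2 -x map-pb`, and polish with Racon to reduce the errors miniasm retains. You need this run because many correctors can fragment a miniasm assembly, sometimes severely. Whether CONSENT is among them is still open.

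4. Tabulate total bases and bases in contigs exceeding 50 kb for all three assemblies. If external correction leaves either figure far under 240 Mb, return to raw input before trying new parameters. Healthy totals can still conceal a tenfold loss of contiguity, so continue to the next step either way.

5. Obtain NGA50 from QUAST against the public reference, using identical settings throughout. Estimate base accuracy from your short reads, for example with Merqury.

6. Choose on those results, since neither assembler wins on every dataset. If a miniasm route is full length, more contiguous and comparably accurate, use it for the breeding work. If neither miniasm route meets that standard, use the Canu assembly.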